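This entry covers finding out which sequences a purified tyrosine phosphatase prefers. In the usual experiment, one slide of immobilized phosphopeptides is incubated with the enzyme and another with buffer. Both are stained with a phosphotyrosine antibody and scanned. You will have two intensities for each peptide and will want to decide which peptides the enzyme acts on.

A spot is bright when antibody can reach its phosphotyrosine. It darkens when the phosphate is removed, when bound protein blocks access, or when a contaminant alters the peptide. A buffer comparison cannot separate these causes, however often it is replicated. Steps 1, 3 and 5 carry the most weight.

1. **Include a catalytic mutant.** Match its concentration to the active enzyme and compute 1 − (treated signal / buffer signal) for each well-stained peptide. Loss with the mutant questions whether catalysis is responsible. Examine shared hits individually, as cysteine mutants can trap substrates.

2. **Block the active site.** Use 100 µM orthovanadate in one run and 600 µM soluble phosphopeptide in another. Staining should survive. Because these reagents can stop binding as well as turnover, neither rules out masking.

3. **Stain for the enzyme.** An antibody against the phosphatase shows whether it remains on the darkened spots.

4. **Strip before staining for phosphotyrosine.** Give all slides, including buffer controls, 6 M urea and then 3 M urea for 20 minutes each, followed by water washes. This should remove bound protein, so recovery indicates masking and continued loss favors a chemical change.

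5. **Demonstrate product in solution.** Assay top hits, one non-hit picked at random and a known substrate. Stop at several times with 1% trifluoroacetic acid, then measure phosphorylated and dephosphorylated peptide by HPLC. Expect product from hits and none from the non-hit. This readout is direct and needs no masking controls.

6. **Measure efficiency.** Fit v = kcat[E][S]/(KM + [S]) to initial rates over a range spanning KM, and compare kcat/KM with related phosphatases. The best peptide offered may still be a poor substrate. If so, try non-protein substrates suggested by structural similarity.

No general false-positive rate is established for these screens, so rely on your own controls. Until they are complete, record hits as candidates with reduced staining and motifs as provisional.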